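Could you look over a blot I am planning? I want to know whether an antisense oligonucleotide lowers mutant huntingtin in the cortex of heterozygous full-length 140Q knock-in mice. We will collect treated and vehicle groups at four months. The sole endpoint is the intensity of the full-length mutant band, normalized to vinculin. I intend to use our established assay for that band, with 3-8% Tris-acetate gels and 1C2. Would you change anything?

I would keep your assay. Antibody choice becomes a concern when the target is the soluble, exon 1-sized piece of huntingtin. In brain lysates from truncated 140Q knock-ins, 1C2 fails to show that piece and mEM48 picks it up. Labs don't all get the same result, so anyone measuring it should check against wild-type and exon 1 controls. Your endpoint is the full-length protein, which your blot already detects. Whether a small fragment shows up farther down the lane has no effect on that band.

Load equal amounts of protein within the assay's linear range, and put treated and vehicle samples together on each gel. Include a wild-type lane to confirm the identity of the mutant band. Transfer and probe as you normally do, divide each full-length signal by its vinculin signal, and express the result relative to the vehicle mean on the same blot. Treat each mouse as one replicate.

Go ahead with 1C2, and report the outcome as the change in full-length mutant huntingtin.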